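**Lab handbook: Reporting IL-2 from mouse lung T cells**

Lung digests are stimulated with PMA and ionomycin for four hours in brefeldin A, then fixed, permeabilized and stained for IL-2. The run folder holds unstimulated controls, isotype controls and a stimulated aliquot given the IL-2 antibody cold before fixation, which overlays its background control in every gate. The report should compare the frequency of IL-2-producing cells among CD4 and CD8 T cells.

1. Gate IL-2-positive cells in the permeabilized sample and count them as producers, as usual. Captured protein can imitate production when a factor coats cell surfaces, but the aliquot stained before fixation is at background, so no surface correction is needed.
2. Set the threshold from the controls and apply it consistently to live single cells, so that the subsets are comparable.
3. Subtract each subset's unstimulated percentage from its stimulated percentage to isolate the induced response.
4. Report CD4 and CD8 frequencies per mouse, because the animal is the replicate.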